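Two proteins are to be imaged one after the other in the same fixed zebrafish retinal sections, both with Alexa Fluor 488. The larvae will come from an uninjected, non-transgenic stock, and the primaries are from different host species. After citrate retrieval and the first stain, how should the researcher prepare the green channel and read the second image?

A detector adds together all light within its channel. At fixed settings, the second image is therefore

I = B + R + L + S,

where B is background, R is fluorescent reporter, L is leftover first-round dye, and S is the new stain.

One image cannot separate these terms. That matters in retinal sections from YFP zebrafish, where R can stay above zero after both boiling and borohydride, making cells bright even when S is zero. Because outcomes vary among laboratories, R must then be checked on treated, unstained sections of the line in use.

These larvae carry no reporter, so R = 0 and

S = I − (B + L).

To reduce L, bleach in 1–2 mg/ml lithium borohydride for 30 minutes under white light of at least 300 lux. Since some dye can remain, image before restaining to record B + L. Then apply the second stain and image at the same settings, with an ordinary no-primary control to reveal unwanted secondary binding.

The researcher should reuse 488 and read new signal above those controls as the second protein.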